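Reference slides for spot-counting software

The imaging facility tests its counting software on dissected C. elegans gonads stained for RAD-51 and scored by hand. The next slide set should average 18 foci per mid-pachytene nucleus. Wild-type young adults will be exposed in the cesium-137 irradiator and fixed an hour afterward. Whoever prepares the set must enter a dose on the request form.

1. Estimate the dose as (desired foci − 5) / 0.7, here about 19 Gy. This reflects visible foci between 10 and 30 Gy. Standard break yields overpredict induced foci roughly threefold and would leave the slides too sparse.
2. Hand-count test slides at 0, 10, 20, 30 and 45 Gy, because laboratories report mixed results and the slope needs checking here.
3. Interpolate to 18 foci and confirm with fresh worms, since batches vary.
4. Avoid raising the dose as insurance. At 60 Gy or more, foci also occupy different positions along chromosomes.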